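A paralog ratio test is meant to count gene copies by comparing PCR products. I read that a variant beneath a primer can silence one copy, giving a tidy whole number that is one too low on every repeat. It takes different primer sites to expose the loss.

My other reading concerned bacterial genomes built from short, unpaired reads. They can reach almost full length while lacking many of their tRNA genes, because repeats longer than a read fall out. Deeper sequencing doesn't restore them. Both methods produce convincing totals while consistently skipping particular sequences.

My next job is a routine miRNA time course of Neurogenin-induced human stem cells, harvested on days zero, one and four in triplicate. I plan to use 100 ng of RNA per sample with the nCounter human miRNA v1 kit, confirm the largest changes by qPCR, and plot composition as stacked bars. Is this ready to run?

My bars would also treat whatever one method recognises as the whole, and any omission would swell the rest. The panel is my primer pair or assembler, and an undetected miRNA is my lost gene. It would show no change, so I would never select it for qPCR. Unlike the tRNA losses, though, this gap has no established cause from which I could predict it.

The plan needs amending, because v1 can miss miR-124. On thin evidence, its true share climbs from roughly an eighth to four fifths, so my error would grow during differentiation and distort the trends.

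I will list the expected miRNAs beforehand and reserve RNA from every harvest. I'll assay miR-124 alongside miR-302a and miR-96, using these as anchors wherever they are well above background. Each gives an estimate of anchor counts × 2^(anchor Cq − miR-124 Cq). I'll insert their average, label it qPCR-derived, and rebuild every bar.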